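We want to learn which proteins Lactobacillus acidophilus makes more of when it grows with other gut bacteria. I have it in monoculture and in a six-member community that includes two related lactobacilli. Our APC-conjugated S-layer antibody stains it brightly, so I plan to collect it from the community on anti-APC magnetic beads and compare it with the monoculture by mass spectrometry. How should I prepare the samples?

The standard route is to bind, wash and elute, but that also collects species adhering to your target, regardless of antibody specificity. Peptides they share with L. acidophilus could then look like a response to community life. Release those cells with trypsin after the beads are on and before the column. The label and magnetic capture can survive this treatment.

1. Stain with your antibody for 15 minutes at room temperature, then wash at 13,000 × g for 5 minutes.
2. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles and leave for 15 minutes at 4 °C.
3. Wash in separation buffer with the same spin. Draw off all the liquid, since leftover serum blocks trypsin.
4. Digest in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C.
5. Apply to a conditioned column in the magnet, save the flow-through, and rinse three times with separation buffer.
6. Remove the column from the magnet and elute in 500 µL buffer.
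7. Wash the cells in protein-free buffer before extraction.

Put your monoculture through the identical procedure. Trypsin probably trims surface proteins, and its effect on proteomic results has not been established, so an untreated reference could create false differences.

Pilot this first, because it may not suit every strain and antibody. Divide a labelled sample, digest one half, and examine eluates and flow-throughs by cytometry, gated on pure cultures. You want fewer non-fluorescent eluate events with no loss of target. Cut the digestion time if target is lost, and confirm surface staining under the microscope. Finally, plate and sequence the eluate before booking the spectrometer, since the cytometer scores a mixed clump as one positive cell.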